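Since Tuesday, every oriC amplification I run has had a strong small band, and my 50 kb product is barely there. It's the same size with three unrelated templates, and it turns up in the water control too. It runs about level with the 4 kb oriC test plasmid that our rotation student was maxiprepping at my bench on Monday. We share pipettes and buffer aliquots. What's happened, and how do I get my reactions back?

Your reactions are almost certainly contaminated with the 4 kb test plasmid. A maxiprep puts an enormous number of copies around a bench, and even a few can take over, because a small oriC circle amplifies much faster than a 50 kb one. The band in the water control points to shared reagents or pipettes, so your templates may well be fine. To confirm, digest the water control product beside the student's plasmid and compare patterns.

Replacing things is quicker than tracing the source. Discard the shared water, buffers and open tips, along with any enzyme aliquots opened since Monday. Wipe the bench, racks and pipette exteriors with freshly diluted 10% bleach, leave it for ten minutes, and rinse with water. Dismantle and clean the pipette shafts as the manufacturer directs. Ethanol won't destroy DNA, and autoclaving isn't reliable either.

Then set up at another bench with unopened reagents, filter tips and pipettes that haven't handled the plasmid. Run three water controls and each template separately, ideally from stocks last opened before Monday. Use several blanks because low-level contamination appears sporadically. If they still show the band, change the reagent lot and the workspace before going further.

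If the blanks are clean but a template gives the small band, that stock is contaminated too. Dilution is unlikely to save it, so reprep it from a single colony or reassemble it from clean fragments. For an irreplaceable sample, cut with an enzyme that has sites in the small plasmid and none in yours, then remove the linear DNA with exonuclease V. Don't seed anything from products made since Tuesday.

From now on, keep dedicated pipettes and single-use aliquots for setup, and do plasmid preps and gel loading elsewhere. Your failed reactions are now concentrated sources of the contaminant themselves, so open them well away from the setup area and change gloves afterward.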